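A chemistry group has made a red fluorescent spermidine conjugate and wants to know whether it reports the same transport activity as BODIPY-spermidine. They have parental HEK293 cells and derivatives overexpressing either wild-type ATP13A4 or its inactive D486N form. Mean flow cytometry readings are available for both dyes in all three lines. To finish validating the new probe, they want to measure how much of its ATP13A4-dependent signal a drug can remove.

Most people would add benzyl viologen and treat the lost fluorescence as transport. Writing out the signal shows why that could condemn a good probe.

After background subtraction, mutant cells report basal uptake B, while wild-type cells report B + T, where T depends on ATP13A4 activity. A drug changes basal uptake to B′ and removes a fraction f of T. Treated wild-type cells therefore read B′ + (1 − f)T, and their loss is (B − B′) + fT.

When f is zero, that loss says nothing about T. This can happen with benzyl viologen in ATP13A4 overexpressers, even though it inhibits native uptake elsewhere.

Choose a competing substrate instead. Give 10 µM methylglyoxal bis(guanylhydrazone), or MGBG, for 30 minutes, then 1 µM probe for two hours. Wash, measure and confirm viability. Subtracting the matching mutant reading cancels basal uptake, giving:

f = 1 − (treated wild type − treated mutant)/(vehicle wild type − vehicle mutant).

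A substantial T and positive f for both dyes support a shared route, although MGBG is not ATP13A4-specific. Evidence from one overexpression background may not transfer, so first test both blockers with BODIPY-spermidine.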